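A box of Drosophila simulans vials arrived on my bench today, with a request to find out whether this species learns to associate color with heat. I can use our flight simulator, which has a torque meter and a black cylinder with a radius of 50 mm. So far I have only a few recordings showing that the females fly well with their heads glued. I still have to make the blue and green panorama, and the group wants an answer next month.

The usual approach would be to put the bars straight ahead of the eye and trust the setup once flies distinguish them and avoid the heat, but both checks can pass with a layout that yields no memory. In melanogaster on black, color memory can be near zero at or below eye level and is best around 20° above it. I could end up blaming the species for my own panorama. I don't know that simulans shares that optimum, so I will start there and check.

First, I will make four alternating bars, 40° wide and 20° high, with centers 90° apart at +20°. Using height = R × tan(elevation), their edges belong 8.8 and 28.9 mm above the eye.

Second, I will measure and level every head under a scaled eyepiece, with the clamp held as in the simulator. In front, retinal elevation is about pattern elevation minus upward pitch. Tilting heads is no full substitute for moving bars, because lateral images barely shift.

Third, I will train separate groups at −20°, −10°, 0°, +10°, +20° and +30°. Each fly's score will be (safe time − punished time)/total time with the heat off. I will compare elevations by Kruskal-Wallis test and retest the best in fresh flies, since it might have won by luck.

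If memory stays weak, I will remeasure the geometry and run two diagnostics. From the Fourier transform of the pretraining heading histogram, I will calculate 2 × A180/(A120 + A72), where each A is the amplitude at that angular period. A value near one suggests no spontaneous pattern preference. Then I will low-pass filter training torque at 6 Hz, count spikes more than three standard deviations from zero, and calculate (punished-quadrant rate − safe-quadrant rate)/overall rate. On black, this tends to peak where memory does. My answer to the group will rest on the heat-off retest.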